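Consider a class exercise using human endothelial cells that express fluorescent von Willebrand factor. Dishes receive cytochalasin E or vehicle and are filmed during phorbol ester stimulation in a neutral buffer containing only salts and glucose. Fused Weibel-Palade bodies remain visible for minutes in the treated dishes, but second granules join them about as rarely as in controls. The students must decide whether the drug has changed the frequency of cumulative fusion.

Such recordings arise because actin disruption slows cargo expulsion, and lingering alone does not make a granule a fusion target. Cumulative fusion rises sharply when antibody against the cargo is also in the medium, probably because trapped protein stalls membrane retrieval. This buffer contains no antibody, so the ordinary comparison holds.

Divide cumulative events by all fusion events in each dish, and compare the group means with a confidence interval. Report prolonged persistence with no detectable change in cumulative fusion. Filming misses granules that have emptied, so expect lower fractions than electron microscopy gives.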